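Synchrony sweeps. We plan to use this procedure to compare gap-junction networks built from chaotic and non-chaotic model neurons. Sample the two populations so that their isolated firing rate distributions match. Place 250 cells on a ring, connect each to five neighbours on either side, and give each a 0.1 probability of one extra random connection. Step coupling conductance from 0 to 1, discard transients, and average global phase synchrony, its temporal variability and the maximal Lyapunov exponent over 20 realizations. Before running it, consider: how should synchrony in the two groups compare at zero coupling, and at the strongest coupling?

Gap junctions pass current in proportion to the voltage difference between cells, pulling their trajectories together. The ring spreads this influence locally, and the random shortcuts carry it between distant regions. Global phase synchrony measures the resulting alignment on a scale from 0 to 1, while matching firing rates gives both groups a similar spread of frequencies to overcome.

At zero coupling, the cells run independently, so both groups should show equally low synchrony. With 250 scattered phases, the average order parameter is roughly 0.06, with small fluctuations. The maximal Lyapunov exponent will still distinguish them, being positive for chaotic cells and about zero for periodic ones.

At the strongest coupling, assuming the usual units of mS/cm², each cell's ten or so junctions provide a large conductance relative to its intrinsic currents. Both groups should approach a synchrony of 1, with little temporal variability. Synchronized activity can still be chaotic, so the exponents need not agree.

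Might this pattern be peculiar to 250 cells? Network size sets the uncoupled floor, which scales as 1/√N, and can round or shift the transition. However, the floor is far below the synchronized level, and both groups share the same size and wiring rules, so size does not change this comparison.

Expect the two groups to look alike at both ends, nearly incoherent at zero and nearly fully synchronized at maximum coupling. Any substantial difference in synchrony should lie between those extremes.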